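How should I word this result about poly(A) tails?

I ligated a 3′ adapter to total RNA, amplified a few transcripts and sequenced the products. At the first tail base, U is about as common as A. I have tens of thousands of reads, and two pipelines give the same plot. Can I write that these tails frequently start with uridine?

That sentence could overstate the frequency by something like tenfold. This preparation can show abundant initial U where other methods find little, and both pipelines inherited whatever your library did.

Go back to the RNA and make a ribodepleted RNA-seq library. For each transcript, divide junction-spanning reads whose tails start with U by all junction-spanning reads. A few dozen will separate half from a few percent. Check neighboring positions too. Keep your claim if the amount and placement match. Until then, write that the amplicons show a U signal that may be technical.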